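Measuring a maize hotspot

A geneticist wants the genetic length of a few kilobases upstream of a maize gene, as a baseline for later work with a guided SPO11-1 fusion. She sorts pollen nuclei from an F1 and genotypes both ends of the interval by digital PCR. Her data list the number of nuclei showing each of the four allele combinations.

Counting nonparental combinations alone overstates the distance, because typing errors can be as numerous as crossovers. Process pooled pollen from the two parents in parallel, where every recombinant call must be an error. With rates expressed per genotyped nucleus, the length in centimorgans is 100 × (F1 rate − pool rate). Performance differs across laboratories, so verify it in F2 plants.

For the later fusion, start from intron-containing SPO11-1 and confirm that it rescues a null mutant. The cDNA form can fail in rice, and maize requires a separate check.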